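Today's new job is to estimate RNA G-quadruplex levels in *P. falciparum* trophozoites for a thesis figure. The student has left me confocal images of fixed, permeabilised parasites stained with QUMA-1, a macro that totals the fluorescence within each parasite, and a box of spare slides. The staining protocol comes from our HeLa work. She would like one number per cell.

I cannot assume the dye's RNA selectivity transfers from HeLa cells. Limited evidence suggests that much of the parasite signal comes from nuclear DNA, so her macro would overstate RNA.

I will incubate stage-matched spares with DNase (about 0.12 U/µl), RNases A and T1, or buffer for one hour at 37°C, then stain with 1 µM QUMA-1 and DAPI. DAPI will locate nuclei and confirm DNA removal. Only fluorescence that RNase removes and DNase spares counts as candidate RNA quadruplexes. Until then, her numbers tell me nothing reliable about their abundance.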